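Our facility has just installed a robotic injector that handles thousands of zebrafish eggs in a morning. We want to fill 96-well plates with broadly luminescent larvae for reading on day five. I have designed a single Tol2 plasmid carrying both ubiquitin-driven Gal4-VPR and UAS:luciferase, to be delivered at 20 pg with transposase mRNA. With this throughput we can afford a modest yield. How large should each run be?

Rebuild the plasmid with QF-VPR and QUAS:luciferase before booking a run. Your design still produces sustained, body-wide Gal4-VPR, which is likely to kill almost every embryo by the time you read the plates. QF-VPR activates comparably and is much better tolerated, which points to the Gal4 DNA-binding domain as the problem. The robot cannot compensate, because the few survivors of a huge run would probably be your weakest expressers.

Have the robot deliver 1, 3, 7.5 and 15 pg of the new plasmid, each with 25 pg of transposase mRNA, to about 100 eggs per dose across three clutches. QF-VPR also has an upper limit, and you need to find it for this construct. Add a transposase-only group and a frameshifted driver with transposase to separate delivery damage from protein toxicity.

Count normal, deformed and dead larvae through day five, then measure luminescence. Divide the wells you need by the fraction of injected eggs giving healthy, adequately bright larvae, and add a margin. That is your run size.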